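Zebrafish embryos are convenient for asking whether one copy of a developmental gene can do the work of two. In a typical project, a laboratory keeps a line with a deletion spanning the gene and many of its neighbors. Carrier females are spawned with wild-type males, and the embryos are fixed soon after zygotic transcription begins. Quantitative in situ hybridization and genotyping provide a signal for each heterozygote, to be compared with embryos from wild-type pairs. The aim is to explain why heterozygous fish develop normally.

Spawn carrier males with females of the same genotype as those producing the controls, and base the estimate on these clutches. A carrier female builds her eggs with a reduced dose of every deleted gene. The resulting cytoplasm may increase transcription of a gene that is never maternally deposited, so that limited compensation appears total. Scoring more of her embryos only makes the biased figure more precise.

Set up carrier females with wild-type males on the same days to measure the parental effect. For each direction, compute R as the mean heterozygote signal over the mean control signal, and express compensation as 2R − 1. Resample embryos to place intervals on the two ratios and on the gap between them. Close agreement with narrow intervals shows that direction matters little. Otherwise, present both and draw conclusions from the carrier fathers.

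Wild-type siblings from a carrier mother are an imperfect substitute, since they cancel her influence only if it scales both genotypes equally. The evidence for this bias is narrow and comes from flies, so its size and sign in a fish line must be learned from the paired crosses.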